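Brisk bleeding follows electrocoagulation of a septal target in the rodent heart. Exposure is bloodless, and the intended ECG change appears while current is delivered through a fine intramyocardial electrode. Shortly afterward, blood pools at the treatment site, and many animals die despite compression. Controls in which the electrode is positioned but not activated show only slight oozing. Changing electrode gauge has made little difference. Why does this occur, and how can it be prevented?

Most likely, coagulated myocardium sticks to the energized electrode and tears on withdrawal, turning a self-sealing puncture into a friable hole. That explains why inactive controls only ooze and gauge matters little.

- If your goal is AV block, you need not penetrate. In rats, rest a polished, blunt tip about 0.8 mm across on the surface between the aortic root and its fat pad. A 2 mm tip usually touches the aorta, causing fatal bleeding. Try 20 W for five seconds in coagulation mode. Results vary between labs, so check bleeding and lasting block in a small pilot, and don't assume these figures suit mice.
- If your target requires penetration, use a clean, polished tip and the lowest effective power in bursts of one to two seconds. Let it cool for ten seconds, then rotate gently before withdrawing. It may still stick.
- A blanched rim around the puncture suggests the shaft is also burning the entry site. Insulate it with thin PTFE or polyimide tubing, exposing only the last 0.5 to 1 mm, and bury that fully before activating.
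- If blood is bright and pulsatile, suspect injury to the aortic root. Angle away from it and fit a depth stop to any needle.

Check whether bleeding starts on withdrawal and tissue clings to the tip. Locate the leak in animals that died by gently injecting dyed saline into the right atrium and then retrogradely into the aorta. Test the revised electrode on a fresh cadaver heart, looking for a lesion that reaches the target without tearing the surface.

For residual atrial bleeding, press on gelatin sponge for two to three minutes, or preplace a 7-0 or 8-0 purse string. Avoid cauterizing the hole, which usually enlarges it.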